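A photostability test is meant to show how long a dye keeps mitochondria visible. But illumination damages mitochondria, and the dye they release goes on glowing elsewhere in the cell. Whole-cell brightness therefore flatters a leaky dye.

A fluorescent protein tag is meant to show how much of a gene regulator a fungal nucleus holds. The tag resists the breakdown that destroys the regulator, so nuclei can stay bright as it disappears. Both signals mislead because they can exist apart from their subject.

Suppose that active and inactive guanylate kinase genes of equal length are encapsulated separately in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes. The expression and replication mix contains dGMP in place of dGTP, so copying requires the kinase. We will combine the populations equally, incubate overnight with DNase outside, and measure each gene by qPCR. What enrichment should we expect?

Here too, the evidence can become detached from its source and be credited wrongly. The kinase's nucleotide product corresponds to the dye, and its liposome to the mitochondrion. Copied DNA, like a bright nucleus, need not mean that working protein is present. With this membrane, inactive genes amplify beside producers, probably because nucleotide escapes despite its charge. Expect only about threefold enrichment.

The tag merely persists, whereas this product apparently travels, so the remedy is containment. Start with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%, which may roughly double enrichment without ending cross-feeding. For membranes with and without cholesterol, incubate each population alone and in a 1:1 mixture made after the last thaw. Extra amplification of inactive DNA in the mixture measures cross-feeding. Choose the membrane that enriches best while yielding enough active DNA.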